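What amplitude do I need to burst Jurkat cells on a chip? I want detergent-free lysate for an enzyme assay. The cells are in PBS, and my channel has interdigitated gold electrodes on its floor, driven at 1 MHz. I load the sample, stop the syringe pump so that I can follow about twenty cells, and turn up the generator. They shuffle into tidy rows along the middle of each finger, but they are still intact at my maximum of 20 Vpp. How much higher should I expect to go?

Those rows along the middle of the fingers are the clue. In PBS at 1 MHz, negative dielectrophoresis pushes cells off the electrode edges, where the field is strongest, and onto the weak-field centres. With the pump stopped they stay sheltered there. Flow drags them across edge after edge, so your generator may already be adequate.

Pump at a mean speed of 1–2 mm/s, calculated as flow rate divided by channel cross-section, and check that intact cells leave with the power off. Keep pumping, apply 20 Vpp, and film both ends. After several transit times, lysis is complete if cells still enter but none leave, provided they aren't collecting over the fingers. Switch off, see that they reappear, and let the chip cool. Then work down about 1 V at a time until survivors emerge. Repeat at other speeds, since faster flow needs more voltage, and quote each minimum with its speed and channel dimensions.

Confirm by counting effluent cells. Also monitor outlet temperature and keep runs brief, because heat can damage cells and your enzyme.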